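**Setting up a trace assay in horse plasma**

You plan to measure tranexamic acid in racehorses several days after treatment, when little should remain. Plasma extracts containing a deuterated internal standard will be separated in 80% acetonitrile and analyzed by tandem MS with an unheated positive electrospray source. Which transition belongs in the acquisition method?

**Likely trouble:** A transition from [M+H]⁺ will miss most of the signal. Under these conditions the drug mainly forms [M+ACN+H]⁺, increasingly so at faster LC flow.

**Check:** Inject a standard through the column in full scan at your intended settings. Look for a co-eluting ion 41 units above [M+H]⁺.

**Action:** If that ion is small, keep [M+H]⁺. If it is large, try 199.3 → 95.1, calibrated on area ratios to the deuterated standard's adduct. Run both precursors on low-level spiked horse plasma in one batch, and adopt whichever gives better signal-to-noise, accuracy and precision.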